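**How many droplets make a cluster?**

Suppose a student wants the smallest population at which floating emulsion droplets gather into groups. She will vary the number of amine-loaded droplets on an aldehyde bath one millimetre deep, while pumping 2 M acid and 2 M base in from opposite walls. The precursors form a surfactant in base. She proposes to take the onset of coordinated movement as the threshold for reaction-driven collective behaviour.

Coordinated movement is a poor criterion, because droplets sharing a current move together. In one emulsion of this type, the feeds sustain twin vortices with either precursor absent, yet clusters require the surfactant product. At each population, the student should run the whole mixture and then withhold each precursor in turn, preserving depth and feeds. She should note circulation pattern and speed, and independently count droplets that remain in contact. Her threshold should be the lowest population at which that clustered fraction clearly exceeds its value in both incomplete mixtures.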